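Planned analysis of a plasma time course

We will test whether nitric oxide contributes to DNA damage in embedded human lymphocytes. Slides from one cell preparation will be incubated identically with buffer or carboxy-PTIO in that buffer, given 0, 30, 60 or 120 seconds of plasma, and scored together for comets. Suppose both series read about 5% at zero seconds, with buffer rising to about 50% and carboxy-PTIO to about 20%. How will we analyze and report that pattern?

We will use the standard comparison of exposed cells with and without scavenger. It breaks down when the pretreatment alone causes heavy damage, as carboxy-PTIO does in embedded lymphocytes when applied from a 1 mM distilled-water stock for 30 minutes at 37 °C. Because the compound's effects differ between laboratories, the reading to check is our own at zero seconds. Those slides have the same cells, dose, incubation and scoring as the rest, and in this scenario they match buffer at about 5%. The pretreatment is therefore adding no detectable damage.

We will plot both raw curves with their replicate variation. At each exposure, we will calculate the fraction of induced damage prevented as:

(exposed buffer score − exposed scavenger score) / (exposed buffer score − shared baseline).

For the supposed final readings, this is (50 − 20) / (50 − 5), or about two thirds. We will report that as protection by carboxy-PTIO, supporting a contribution from nitric oxide to plasma-induced DNA damage in these cells.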